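When a cell passes an identity test, what else could have passed? Mouse pancreatic stellate cells are checked with markers that mesothelial cells, from the organ's surface, also carry. A mixed culture therefore looks pure, and whatever the surface cells do is reported as stellate biology.

Or consider oligodendrocytes, which insulate nerve fibres. Young ones acquire the electrical profile and some markers of mature ones before making any myelin. Judge by those signs, and you overestimate maturity. In both cases, the badge belongs to more populations than the one being named.

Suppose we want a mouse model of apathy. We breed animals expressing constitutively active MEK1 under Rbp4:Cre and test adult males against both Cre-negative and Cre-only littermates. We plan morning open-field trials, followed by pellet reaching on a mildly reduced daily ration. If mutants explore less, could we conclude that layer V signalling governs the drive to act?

Our badge is Rbp4:Cre, and its other wearer is the liver, which enlarges in these mutants. Liver disease can itself reduce movement, so our apparent apathy might be malaise. That explanation is untested, but neither control excludes it, since neither has activated MEK1 in its liver. An extra stain can sort out mistaken cells. It cannot tell us which organ slowed a mouse.

We should therefore report lower spontaneous activity of possibly systemic origin, and use local cortical delivery of a Cre-dependent construct before implicating layer V. The ration must change too, because these mice can sicken and die under ordinary mild restriction. Give every group free access to chow except for 2-4 hours before a single daily 5-minute reaching session, and check their condition each day.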